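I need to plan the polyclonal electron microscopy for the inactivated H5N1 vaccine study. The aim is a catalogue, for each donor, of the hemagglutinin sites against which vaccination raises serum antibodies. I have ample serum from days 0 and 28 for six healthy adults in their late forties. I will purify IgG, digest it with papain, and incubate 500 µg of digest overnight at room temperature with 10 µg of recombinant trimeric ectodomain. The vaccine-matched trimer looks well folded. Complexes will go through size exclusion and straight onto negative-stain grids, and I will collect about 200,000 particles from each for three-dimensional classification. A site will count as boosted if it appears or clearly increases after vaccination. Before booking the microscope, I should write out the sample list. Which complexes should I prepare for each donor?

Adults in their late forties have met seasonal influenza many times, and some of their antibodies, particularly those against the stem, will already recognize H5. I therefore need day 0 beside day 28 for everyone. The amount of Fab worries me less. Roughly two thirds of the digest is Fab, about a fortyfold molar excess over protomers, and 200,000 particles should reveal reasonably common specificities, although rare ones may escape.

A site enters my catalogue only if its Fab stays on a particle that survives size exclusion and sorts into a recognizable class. Staying on is a stiffer test than the one the vaccine applied. Avidity lets a memory B cell respond to an antigen that its individual binding sites release within seconds, but a lone Fab like that would be lost on the column. Which boosted antibodies might behave this way on H5? The obvious candidates are those shaped by earlier seasonal infections, which may fit an old strain well and H5 only loosely. I could then score a boosted site as negative, and extra Fab or more particles would be unlikely to rescue it. This argument shows a risk without telling me how many donors it affects.

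Offering those Fabs something like their original antigen should reveal them. People of this age probably met the H1 viruses of 1977 to 1986 as children, and H1 belongs to the same group as H5. I will use one of those trimers, an H1 from around 1999, and the vaccine H5, each incubated separately with day 0 and with day 28 digest. Increases will be judged within each antigen and then combined for each donor. I will book the microscope for six complexes per person, thirty-six in all.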